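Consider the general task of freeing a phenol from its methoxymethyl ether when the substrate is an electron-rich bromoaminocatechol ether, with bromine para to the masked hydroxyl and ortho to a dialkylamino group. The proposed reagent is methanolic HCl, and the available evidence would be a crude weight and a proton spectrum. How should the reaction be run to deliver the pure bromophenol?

A quick reading would count three compounds as one. On this substrate, HCl in methanol yields the bromophenol together with its chloro and debrominated counterparts.

The balance weighs all three. Aromatic splitting reflects the arrangement of ring protons, and exchanging bromine for chlorine preserves that arrangement. Neither observation therefore establishes purity.

Making the chloro compound requires a source of chlorine, which HCl supplies. Cleaving the ether requires only acid, so use HBr. Acetyl bromide and methanol produce it, along with heat. Accordingly, cool a roughly 0.1 M methanol solution of substrate to −60 °C and add 4 equivalents slowly. Stir for 30 minutes cold and 12 hours at room temperature, evaporate, and establish the salt composition by elemental analysis.

A reader might ask, "How much can I trust that, and what if it lets me down?"

For this substrate it delivers about 95% purity or better, without excluding trace debromination. Liquid chromatography–mass spectrometry would show that impurity 78 units below the product's bromine-79 ion. Use acetyl bromide, and if bromine loss persists, turn to milder conditions or a different protecting group.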